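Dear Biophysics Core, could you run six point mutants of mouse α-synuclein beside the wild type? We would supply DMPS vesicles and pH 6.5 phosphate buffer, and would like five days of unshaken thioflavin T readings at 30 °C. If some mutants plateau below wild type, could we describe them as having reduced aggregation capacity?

That would infer the limits of unfamiliar samples from a standard-length test, where slowness and weakness look alike. Drug-treated Toxoplasma can similarly be scored as dead when they merely need extra days to make visible holes in a cell layer.

Your low plateaus might be pauses, understating the mutants. Slow human variants on DMPS can rest for 200–300 h, then surpass wild type's signal 50-fold or more. The cause is unknown, and for mouse protein we can only suspect it.

We suggest a 600 h pilot, recording at least 400 h, with wild type's plateau under 1% of detector range. Please send enough for circular dichroism and electron microscopy every 200 h, as structure can shift beneath a flat trace. For any claim about yield, we should also measure the remaining soluble protein.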